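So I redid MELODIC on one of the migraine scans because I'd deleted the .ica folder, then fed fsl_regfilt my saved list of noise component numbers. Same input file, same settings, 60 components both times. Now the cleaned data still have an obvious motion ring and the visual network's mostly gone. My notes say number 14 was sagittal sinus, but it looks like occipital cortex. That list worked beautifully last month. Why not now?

Your list belongs to the decomposition you deleted. MELODIC starts from a random initialisation, so a rerun can reorder, split or merge components, even with identical input and 60 components both times. Number 14 is now occipital cortex, so fsl_regfilt removed visual signal and left motion behind.

Discard that cleaned file and classify the new components afresh, checking maps, time courses and spectra in the FSLeyes melodic view. Then run fsl_regfilt on the original, uncleaned input with the new melodic_mix and new list, counting from 1. Confirm that the ring has gone and the visual network is back.

If a backup holds the old melodic_mix, you can skip relabelling, since that file and your old list will reproduce last month's result. Last month's cleaned image is also still valid if you have it. Rerunning MELODIC is very unlikely to recover the old numbering unless you know the original seed.

From now on, archive each list with its .ica folder and set --seed. Check any other scans where you reused a list after rerunning ICA, because the damage can be much less obvious.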